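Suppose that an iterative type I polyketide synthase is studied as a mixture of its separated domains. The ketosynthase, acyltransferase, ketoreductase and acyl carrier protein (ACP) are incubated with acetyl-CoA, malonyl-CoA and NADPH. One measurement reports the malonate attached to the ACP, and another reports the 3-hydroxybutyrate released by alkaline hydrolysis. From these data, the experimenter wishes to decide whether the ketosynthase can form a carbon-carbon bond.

Product appears only when five requirements hold together:

Product = loading AND priming AND productive contact AND condensation chemistry AND reduction.

A blank therefore cannot single out the chemistry. Measuring loading settles the first term, and detecting acetylated ketosynthase by mass spectrometry settles the second. Showing reduction of acetoacetyl-ACP settles the last. Contact and chemistry remain confounded.

In the parent protein, a tether keeps the ACP near the ketosynthase. Excision may ruin that contact while sparing loading, and different linkers or longer incubations need not restore it. Type II carriers, however, evolved to find separate partners, so they offer a way to vary contact while leaving the ketosynthase unchanged.

It follows that the first assay should include *E. coli* holo-ACP in parallel with the native carrier, at matched holo concentrations, with the same checks and an inactive ketosynthase control. Product with only the bacterial protein establishes competent chemistry and implicates the excised ACP. The contact explanation remains unproven, and the rescue rests on one bird enzyme.

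Finally, contact involves two partners. If both carriers fail, the ketosynthase fragment may be defective, so test the intact synthase next.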